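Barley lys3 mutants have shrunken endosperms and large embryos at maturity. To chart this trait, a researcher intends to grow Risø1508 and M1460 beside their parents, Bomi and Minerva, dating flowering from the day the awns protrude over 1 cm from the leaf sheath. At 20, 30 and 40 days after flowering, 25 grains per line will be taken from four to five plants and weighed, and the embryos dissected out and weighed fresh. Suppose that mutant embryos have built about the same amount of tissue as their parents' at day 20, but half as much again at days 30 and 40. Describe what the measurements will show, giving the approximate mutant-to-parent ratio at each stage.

An embryo's fresh weight is its dry matter plus its water, so the fresh-weight ratio follows the tissue ratio when mutant and parent embryos are similarly hydrated.

Could a difference in water content change the pattern? Taking a rough figure of 60% water for a developing parental embryo, a mutant with half as much tissue again would have to be only 40% water for its advantage to disappear. That would be a very large gap between embryos of the same age. A more plausible difference of two or three percentage points would shift the ratio by roughly 5–8%, which is small beside a 50% increase. Each mutant is compared with its own parent at the same time after flowering, so water loss during maturation should be largely shared. The embryos are also weighed separately, so water in the abnormal endosperm does not enter their weights.

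Embryos in all four lines will gain weight after day 20, with the mutants gaining more, and 25 grains per line should be enough to reveal a difference this large. Whole-grain weights will not show the same increase, because they mainly reflect the endosperm.

For both Risø1508 against Bomi and M1460 against Minerva, the mutant-to-parent ratio of embryo fresh weight will be **about 1.0 at day 20, about 1.5 at day 30 and about 1.5 at day 40**.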